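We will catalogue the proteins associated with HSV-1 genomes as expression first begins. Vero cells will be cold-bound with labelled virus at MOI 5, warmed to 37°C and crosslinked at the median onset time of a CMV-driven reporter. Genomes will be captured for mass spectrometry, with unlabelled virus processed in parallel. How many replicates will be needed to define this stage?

Nonspecific capture is the obvious objection, and the unlabelled control addresses it. Less obvious is the use of a median time as though it described every cell. Where progress after a common signal is uneven, a snapshot at the midpoint catches many individuals well short of the event and many well past it.

Here, about half the cells will be roughly half an hour or more from their own onset. Proteins from silent and long-active genomes could be reported as one complex, and replication would only make that mixture more convincing.

Settle the infection before the replicate count. Delivering genomes to nuclei simultaneously won't make them fire simultaneously, probably because much of the disparity arises once they are inside. Onset narrows most when cold-bound cells are shifted rapidly to 39°C and held there. An MOI of about 20 also helps the early part of the distribution, despite near-total infection at 5, though genomes within one cell may still differ. Confirm the narrowing with a native gene, given the promoter's heat response, and run all controls at 39°C. Then calculate replicates from a pilot under those conditions.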